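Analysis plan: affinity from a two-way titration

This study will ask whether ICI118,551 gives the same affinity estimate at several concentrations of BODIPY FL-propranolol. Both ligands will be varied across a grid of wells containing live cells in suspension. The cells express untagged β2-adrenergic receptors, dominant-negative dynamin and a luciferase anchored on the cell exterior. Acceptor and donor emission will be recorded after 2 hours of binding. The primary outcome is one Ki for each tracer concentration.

Energy transfer from a membrane-anchored donor depends on both receptor occupancy and surface receptor density. Comparing wells therefore requires density to stay constant across the grid, and inhibiting dynamin does not ensure this because delivery to the surface continues. At room temperature, small amounts of ICI118,551 elevate the signal, which could be misread here as cooperativity between the ligands. Added surface receptor is a plausible cause, although it is unproven.

All grids will therefore spend the binding period on ice and be read immediately after substrate addition. Within each tracer row, we will subtract the tracer-free ratio and scale to the competitor-free wells. Any reproducible excess over 100% will be retained and reported, and the plateau will not be constrained to hide it. An excess that persists on ice will prompt an optical interference test in cells lacking transfected receptor.

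Only monotonic rows will receive a one-site fit. We will compute Ki = IC50/(1 + [tracer]/Kd) from a Kd determined on ice. A grid incubated for longer will test for equilibrium, and all affinities will be labeled with their temperature.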